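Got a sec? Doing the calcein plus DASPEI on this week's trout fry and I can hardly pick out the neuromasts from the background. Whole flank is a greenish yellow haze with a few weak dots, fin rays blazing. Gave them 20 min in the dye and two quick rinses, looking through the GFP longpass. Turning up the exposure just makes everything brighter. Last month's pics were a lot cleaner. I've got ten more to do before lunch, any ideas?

My bet is that calcein is swamping the DASPEI. The blazing fin rays are calcein on bone, two quick rinses leave plenty on the skin, and your longpass lets both dyes through, so more exposure can't help. The fry may also have more bone or new scales since last month.

For the remaining ten, I'd do this:

1. Stain one with DASPEI alone, freshly diluted to about 0.005%, for 15 to 20 minutes. Rinse twice and image straight away in clean water with buffered anaesthetic.
2. If the dots are crisp, do the rest that way and give the calcein afterwards, since bone can wait.
3. After calcein, give three changes of water and 10 to 20 minutes of swimming in a clean tank before imaging.

For any already double stained, rinse for another ten minutes and try the RFP or TRITC cube. It excites DASPEI less efficiently but excludes nearly all the calcein. Blue excitation with a roughly 590 nm longpass is better still, if you have it.

If DASPEI alone is still weak, make fresh stock and stain before anaesthetising, as MS-222 can reduce uptake. If it's bright but hazy, halve the concentration. Should lunch get too close, image all the neuromasts now and leave the calcein until this afternoon, keeping the fish in numbered cups.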